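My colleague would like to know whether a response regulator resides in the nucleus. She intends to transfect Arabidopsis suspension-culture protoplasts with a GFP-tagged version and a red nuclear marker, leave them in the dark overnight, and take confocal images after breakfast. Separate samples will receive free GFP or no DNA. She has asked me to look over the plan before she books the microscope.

A localisation image arises as cells make the fusion protein, its fluorophore matures, and the protein reaches its compartment. An overnight incubation is a normal way to obtain enough fluorescence to see where it goes.

The same wait does cause trouble when these protoplasts are used to measure cytokinin induction of ARR5 luciferase. By morning, basal light is higher and induction is much poorer. For that assay I would advise reading from about six hours, boosting the response with ARR2, and checking candidate inhibitors with and without the boost.

Her question, though, is where a protein sits. She is measuring no induced increase over a mock baseline, so neither the early start nor ARR2 is called for.

She should image intact cells across a range of expression levels, avoid saturating the detector, and compare the green signal with the nuclear marker. Free GFP will show how the tag alone distributes, and untransfected cells will show autofluorescence. I recommend booking the morning session and running the plan as written.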